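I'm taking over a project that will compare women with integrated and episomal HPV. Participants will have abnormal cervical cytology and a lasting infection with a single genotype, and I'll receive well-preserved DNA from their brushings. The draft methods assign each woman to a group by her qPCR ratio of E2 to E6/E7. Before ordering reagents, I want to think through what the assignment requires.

Above all, I must measure the whole stretch from E1 through L1. A ratio responds only to damage within its amplicons, and HPV often breaks outside E2. The draft would put about a quarter of the women with integration in the wrong group.

That means six reactions: E1, E2, E4/E5, L2, L1 and the E6/E7 reference. I'll use genotype-specific amplicons of 1–2 kb, with hydrolysis probes and a curve for each. Any ratio under 0.9 will count as integration, which reduces misses to below a tenth and barely affects specificity. I'm less confident that 0.1 separates mixed from fully integrated virus, so my comparison won't depend on that split.

Intact plasmid in human DNA must pass, and SiHa must show a drop. I'll confirm a few drops outside E2 by junction sequencing, repeating a failed search and trying another enzyme before doubting the ratio.

Intact copies can swamp an integrant, so negatives above about 40 copies per cell get flagged. I'll rewrite the methods to require five normal ratios for the presumed episomal group.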